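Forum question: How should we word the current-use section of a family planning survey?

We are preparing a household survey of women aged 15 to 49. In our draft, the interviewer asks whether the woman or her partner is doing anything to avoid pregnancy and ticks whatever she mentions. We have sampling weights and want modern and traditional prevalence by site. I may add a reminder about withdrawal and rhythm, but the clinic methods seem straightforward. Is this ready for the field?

Best answer: Extend that reminder to every method. An open question can miss substantial modern use, and in some places reported implant and injectable use can double once the interviewer names them. A woman may not think of an old implant as something she is doing, although that explanation is untested.

1. Keep your opening question and give it one explicit period, such as the past month.
2. Describe each method she did not volunteer and ask about it for the same period. Do this for everyone, including women who said no and women who already named something. This step matters most.
3. Store spontaneous and prompted answers separately.
4. Fix the classification in advance, for example with only withdrawal and periodic abstinence as traditional.
5. Before and after prompting, compute the weighted shares using modern methods only (M), traditional only (T), both (C) and neither.
6. Write Δ for after minus before. The modern gain is ΔM + ΔC. The traditional gain is ΔT if each woman counts under her most effective method, and ΔT + ΔC if any use counts. Name your primary rule and report both.
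7. Confirm that nonuse falls by ΔM + ΔC + ΔT. Cross-tabulate the before and after categories to separate newly identified users from women adding a method.

Expect a modern gain of a few points to around ten, possibly least where modern use is already high. It should exceed the traditional gain under most-effective-method coding and can rival it under any-use coding. State your scale, since proportional any-use gains tend to favor traditional methods, which start lower.

Findings differ between research groups, so pilot this and inspect each method by site. Prompts may also invite overreporting. If implants or injectables jump, compare interviewers and ask for insertion or injection dates.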